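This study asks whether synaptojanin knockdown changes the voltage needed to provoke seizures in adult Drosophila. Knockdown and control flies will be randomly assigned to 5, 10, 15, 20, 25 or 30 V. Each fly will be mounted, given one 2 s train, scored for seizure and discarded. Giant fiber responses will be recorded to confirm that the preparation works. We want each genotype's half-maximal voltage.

The analysis will use ordinary binomial dose-response regression.

Stimulation history becomes a concern when the same fly climbs through several voltages. Earlier subthreshold trains can apparently protect it against later ones, unequally across genotypes, which calls for a separate group started at a high voltage. Here every fly receives just one train. No outcome follows an unsuccessful train, so an additional schedule is unnecessary.

1. Exclude preparations lacking a giant fiber response, and list exclusions by genotype and voltage.
2. Plot the fraction seizing at each voltage with binomial confidence intervals.
3. For each genotype, fit logit(p) = a + bV, where p is seizure probability and V is voltage. Inspect the fit against the plotted fractions.
4. Calculate the half-maximal voltage as V50 = −a/b.
5. Estimate a 95% interval for the genotype difference by bootstrapping flies within each genotype and voltage.

If a curve stays below one half throughout, we will report its V50 as beyond the tested range. A higher knockdown V50 will be interpreted as reduced susceptibility.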